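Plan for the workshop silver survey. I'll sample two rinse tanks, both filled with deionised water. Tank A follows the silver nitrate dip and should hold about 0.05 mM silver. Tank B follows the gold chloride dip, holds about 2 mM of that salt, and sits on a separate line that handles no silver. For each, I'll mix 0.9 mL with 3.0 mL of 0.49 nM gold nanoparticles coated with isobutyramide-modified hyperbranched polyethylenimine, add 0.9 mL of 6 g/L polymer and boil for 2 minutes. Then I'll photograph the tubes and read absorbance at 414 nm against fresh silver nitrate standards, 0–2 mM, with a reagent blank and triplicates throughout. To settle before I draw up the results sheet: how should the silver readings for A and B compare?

Tank B's gold chloride is itself a substrate for this reaction. The hot polymer reduces gold(III) as well as silver, and metallic gold absorbs substantially at 414 nm. After mixing, B supplies about 0.38 mM gold, while A supplies only 0.009 mM silver. Silver absorbs several times more strongly per atom there, but that cannot offset a fortyfold excess, and the reagent blank won't correct it.

B should therefore read higher than A despite containing no silver, probably looking deep red or purple. A should read near 0.05 mM. I'll mark B as invalid owing to gold interference, run a silver-free 2 mM gold chloride control, and use ICP if B needs a silver figure.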